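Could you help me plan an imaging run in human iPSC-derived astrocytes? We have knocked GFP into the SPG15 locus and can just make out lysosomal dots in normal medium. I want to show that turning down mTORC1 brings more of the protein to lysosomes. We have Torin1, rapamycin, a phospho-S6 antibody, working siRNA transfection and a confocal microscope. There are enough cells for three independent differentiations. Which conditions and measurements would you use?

Plan for the drugs and starvation to move SPG15 in opposite directions. In HeLa cells, starvation recruits AP-5/SPG11/SPG15, but an hour of either inhibitor removes even the resting dots. The likely difference is that inhibited mTORC1 stays trapped on lysosomes, where it may keep the complex off. The size of the loss is poorly defined, and your run must establish whether astrocytes behave alike.

1. Record kinase activity, Rag state and mTORC1 location as separate predictions. Fed cells should have active kinase, GTP-loaded RagA and lysosomal mTORC1. Starved cells should have inactive kinase, GDP-loaded RagA and dispersed mTORC1. Drug-treated cells should have inhibited kinase, presumably fed-like Rags and lysosomal mTORC1, so predict less SPG15 there.

2. Treat for one hour with vehicle, starvation medium, 250 nM Torin1 or 200 ng/ml rapamycin, giving the drugs in normal medium. Stain mTOR and LAMP1 alongside GFP. Confirm that mTOR disperses on starvation and remains punctate with the drugs. Phospho-S6 should fall in all three treatments and cannot tell them apart.

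3. Amplify your dim signal with anti-GFP so that a decrease is visible. Define the floor using RagC knockdown or an hour of 100 nM wortmannin, since recruitment also requires PI3P. Vehicle cells must score clearly above it.

4. Count dots per cell using a single threshold, keeping cells that score zero. Within each differentiation, divide the treated mean by the vehicle mean. Avoid whole-cell brightness, as freed protein can make a cell appear brighter.

5. If the drugs lower the count, repeat with RAPTOR knockdown, which removes lysosomal mTORC1 while sparing SPG15 recruitment. It should prevent the loss if trapped mTORC1 is responsible, although that rescue has not been established.

Write up competition as a hypothesis. GDP-locked RagC can recruit both complexes to the same organelles, and direct binding of AP-5/SPG11/SPG15 to Rags is unproven.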